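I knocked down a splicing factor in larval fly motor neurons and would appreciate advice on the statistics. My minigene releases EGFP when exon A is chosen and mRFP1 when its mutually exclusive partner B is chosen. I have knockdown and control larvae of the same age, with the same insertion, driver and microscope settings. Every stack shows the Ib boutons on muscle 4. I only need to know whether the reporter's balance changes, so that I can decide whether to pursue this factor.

Calculate one background-subtracted log2(red/green) value per larva, leaving out red aggregates, and compare genotypes with a two-sided Welch test. Location becomes a problem when somata are compared or pooled with terminals, where the dominant exon can look more dominant. All your measurements come from the same terminals of the same neuron type, so that mismatch is absent and no compartment correction is needed. A constant difference in color detection also cancels between groups. Report the fold change in reporter ratio with its confidence interval, and use it to decide on follow-up.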